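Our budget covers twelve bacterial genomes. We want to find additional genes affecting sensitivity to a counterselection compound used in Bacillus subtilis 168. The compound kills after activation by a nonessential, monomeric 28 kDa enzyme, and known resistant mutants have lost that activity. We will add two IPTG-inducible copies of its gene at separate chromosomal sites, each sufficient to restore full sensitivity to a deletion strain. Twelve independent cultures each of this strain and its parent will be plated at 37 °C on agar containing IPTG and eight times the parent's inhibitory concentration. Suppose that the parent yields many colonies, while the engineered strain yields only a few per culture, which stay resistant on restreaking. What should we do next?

The drop in colony numbers is what I would hope for, but could the survivors still just have lost the activating enzyme? The engineered strain carries the native gene plus two added copies, each sufficient for killing. If one copy fails in roughly one cell per million, independent loss of all three is around one in 10^18, far beyond the billion or so cells on a plate. Recombination could copy a defect between sites, but that needs further rare events, and no single viable deletion is likely to remove three separated loci.

Could one mutation silence both added copies? A LacI repressor that no longer responds to IPTG could do so. However, the native gene does not depend on IPTG and would still activate the compound, as it does in the parent. That escape therefore needs two events, perhaps one in 10^12 or rarer, which would not supply colonies in every culture. Could a faulty protein poison the good copies instead? That usually requires mixed subunits, and this enzyme is a monomer.

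Might the colonies be temporary survivors, sheltered by dying neighbours or locally depleted compound? Restreaking removes that shelter, and they remain resistant. With selection at eight times the inhibitory concentration, heritable changes are much the best explanation. Altered uptake, efflux, cofactor supply or target would all be the kind of finding we want.

What is lost by picking only twelve? Colonies from one culture may be siblings, whereas those from different cultures represent separate events, so spreading the picks gives the most information. Do we need to spend a genome on the starting strain? Variants inherited from it will appear in all twelve and can be subtracted, while different mutations in the same gene will stand out. Rare routes may be missed, but the aim does not require a complete catalogue.

I am fairly confident that the enrichment has worked. Go ahead and sequence one purified resistant colony from each of the twelve engineered cultures.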